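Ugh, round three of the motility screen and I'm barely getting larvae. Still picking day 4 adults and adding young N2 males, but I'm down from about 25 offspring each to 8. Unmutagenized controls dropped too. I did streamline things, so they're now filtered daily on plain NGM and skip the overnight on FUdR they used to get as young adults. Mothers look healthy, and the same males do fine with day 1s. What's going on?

Dropping the FUdR overnight most likely cost you the offspring, so I'd put it back. Although continuous FUdR sterilizes, a brief pulse at the start of adulthood, followed by drug-free plates, can increase the progeny from day 4 matings. The mechanism is unclear, but your controls argue against mutagenesis or the males, and healthy-looking mothers can still have aged oocytes.

The other candidate is daily filtering, through handling stress, time without food, or leftover larvae eating down the lawn. Check the incubator too, since a degree or two warmer speeds reproductive aging.

To confirm, split one unmutagenized batch four ways, with or without the old FUdR overnight, and either filtered or picked. Use exactly the old dose and timing, mate 15 to 20 mothers per group individually on day 4, and count eggs as well as larvae. If both FUdR groups return to about 25, keep the pulse. If both picked groups do, switch to gentle settling and more food.

Meanwhile, run the next round on the full old protocol. If the details weren't recorded, use 25 µM from 48 to 72 hours after egg preparation at 23°C, then wash onto seeded, drug-free plates. Keep it consistent afterward, because FUdR can also affect motility with age.

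For your current hits, leave the males on, keep every plate, and rescue any larvae, since a few cross progeny are enough to carry the mutation. Save the filtered larvae too, so you can rescreen pools whose hits prove sterile.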